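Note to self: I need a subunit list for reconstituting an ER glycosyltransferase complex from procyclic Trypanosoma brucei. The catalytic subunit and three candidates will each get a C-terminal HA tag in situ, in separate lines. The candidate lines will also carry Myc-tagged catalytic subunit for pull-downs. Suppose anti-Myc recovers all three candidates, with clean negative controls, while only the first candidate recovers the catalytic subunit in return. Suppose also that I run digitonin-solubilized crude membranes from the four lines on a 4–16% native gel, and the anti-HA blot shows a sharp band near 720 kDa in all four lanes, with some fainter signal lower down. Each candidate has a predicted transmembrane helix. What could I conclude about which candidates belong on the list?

Recovery of all three candidates by anti-Myc, with clean controls, would support their association with the catalytic subunit. The two failed reverse pull-downs would weigh only lightly against that, because a tag can be buried in the complex, or excess free protein can dominate the capture. A C-terminal tag could also disturb ER retention, but that would more readily lose an interaction than invent one.

It is tempting to let the native gel settle things. Digitonin and bound lipid add apparent mass, so 720 kDa cannot give you a subunit count, although that alone would not undermine comigration. Digitonin can also preserve contacts between membrane neighbours, and a predicted helix does not distinguish those from subunits.

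The crude membranes matter more, because in procyclic cells they bring along abundant mitochondrial respiratory complexes and ATP synthase. These survive digitonin and can run as sharp bands in this general size range. So much concentrated protein could bind antibody nonspecifically, and haem can generate signal if you use chemiluminescence, although laboratories differ on whether anti-HA blots show such a background band. All four lanes share that material and the same detection reagents, and every one comes from a tagged line. An identical band is therefore what you would expect from either one shared complex or one shared background species. The real tagged proteins might be the fainter signal below. Your clean pull-down controls cannot resolve this, since those samples were washed free of most membrane protein and then denatured.

I would list the catalytic subunit and the first candidate as well supported, and keep the other two as associated proteins whose membership is provisional, giving the 720 kDa band no weight yet. Before fixing the list, repeat the blot beside equally loaded membranes from untagged parental cells. A band confined to the tagged lines would make a good case for including all three. I am fairly confident about the first candidate, and sure that the present gel cannot confirm the others.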